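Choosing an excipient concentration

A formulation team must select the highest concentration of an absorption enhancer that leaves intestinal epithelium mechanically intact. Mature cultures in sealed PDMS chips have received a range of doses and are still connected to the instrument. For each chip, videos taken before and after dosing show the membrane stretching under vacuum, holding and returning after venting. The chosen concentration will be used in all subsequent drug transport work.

Ranking doses by plateau strain is customary, but it can pass harmful concentrations because PDMS dominates stiffness. Tissue shows up in damping, which can prolong recovery by roughly half. Fit each abrupt release, after any immediate jump, to ε(t) = ε_rest + A·exp(−t/τ_c). Then strip the cells and remeasure through unchanged pneumatics. Choose the highest dose whose retardation time τ_c stays within the scatter of healthy values, without falling toward the stripped baseline. Because findings across laboratories are inconsistent, verify that healthy and stripped chips separate, and confirm the choice with junction imaging.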